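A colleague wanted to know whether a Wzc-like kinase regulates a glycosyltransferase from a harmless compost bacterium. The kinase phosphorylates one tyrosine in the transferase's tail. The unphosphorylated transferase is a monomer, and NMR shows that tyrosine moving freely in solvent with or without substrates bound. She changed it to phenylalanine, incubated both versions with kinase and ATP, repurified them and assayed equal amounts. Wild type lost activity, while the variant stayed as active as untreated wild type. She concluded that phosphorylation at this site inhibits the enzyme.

The substituted tyrosine sits free in solvent on a monomer, so its hydroxyl holds nothing together. Phenylalanine can mislead when that hydroxyl binds a neighboring subunit, as it can in a Wzc-like kinase's own tail. Removing it may then break the same contact that phosphorylation breaks and reverse the interpretation. Her transferase has no such contact to lose, and the variant behaves like the untreated enzyme. It is a reasonable unphosphorylated mimic, and she should report the inhibition as planned.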